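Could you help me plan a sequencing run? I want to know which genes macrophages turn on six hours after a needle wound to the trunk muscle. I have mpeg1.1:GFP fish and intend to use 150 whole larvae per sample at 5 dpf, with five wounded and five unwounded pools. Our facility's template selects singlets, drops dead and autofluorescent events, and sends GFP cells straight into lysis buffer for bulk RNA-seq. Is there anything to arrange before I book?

Arrange a cross first. Your template will also collect metaphocytes, dendritic-like cells, NK-like cells and neutrophils, which express *mpeg1.1* themselves, and wounding may shift their proportions. Bring in red *mfap4* and, ideally, a third color to exclude neutrophils, then take red-green cells. Treat that gate as unproven until pilot qPCR shows less *epcam*, *flt3*, *eomesa* and *lyz* than in total GFP cells, and in situ counts show what remains. Check discarded green cells for lost macrophages. If validation fails, sequence single cells and sum macrophage counts within each pool.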